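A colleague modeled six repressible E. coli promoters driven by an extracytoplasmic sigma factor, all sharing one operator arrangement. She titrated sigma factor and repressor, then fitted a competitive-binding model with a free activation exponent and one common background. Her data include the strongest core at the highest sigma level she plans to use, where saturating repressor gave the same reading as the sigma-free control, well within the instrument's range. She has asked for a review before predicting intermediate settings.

Keep the model as fitted and go ahead with the predictions. An extra term is needed when fully repressed output stays above background and grows with activation drive, as happens with T7-family promoters given stronger cores or more polymerase. Such a leak would be largest for her strongest core at her highest sigma level, and that condition reads the same as the sigma-free control. One common background is therefore appropriate throughout her range. She should calculate the intermediate settings and spot-check a few, comparing them on a log scale as usual.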